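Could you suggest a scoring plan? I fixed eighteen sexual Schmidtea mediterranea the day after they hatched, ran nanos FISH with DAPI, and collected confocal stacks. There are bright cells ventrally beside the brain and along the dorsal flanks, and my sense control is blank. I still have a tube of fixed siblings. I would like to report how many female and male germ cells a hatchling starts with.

Stain the siblings for nanos and piwi-1 in separate channels, and count cells with both signals around one nucleus in single sections. Roughly 60% of anteroventral nanos cells lack piwi-1 and are probably somatic, so nanos alone inflates female counts about 2.5-fold. Their signal is real, which is why your control looks fine. Male counts are unaffected, so confirm that nearly all dorsolateral nanos cells show piwi-1, and that ventral neoblasts stain clearly. Don't swap in klf4l, which misses nearly half the female germ cells. Report double positives per animal for each region.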